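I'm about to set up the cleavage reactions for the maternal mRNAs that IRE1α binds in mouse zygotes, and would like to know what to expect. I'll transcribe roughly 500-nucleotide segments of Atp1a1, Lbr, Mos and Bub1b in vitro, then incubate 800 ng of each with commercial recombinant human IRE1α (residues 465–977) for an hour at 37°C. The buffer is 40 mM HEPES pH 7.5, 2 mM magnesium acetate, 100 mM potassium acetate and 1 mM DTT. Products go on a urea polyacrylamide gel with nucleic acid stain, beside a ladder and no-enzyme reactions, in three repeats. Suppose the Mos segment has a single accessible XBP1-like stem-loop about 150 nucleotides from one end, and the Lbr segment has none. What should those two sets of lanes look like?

Let's draw what the enzyme recognizes. This fragment contains the kinase and RNase domains, and it cuts after the G in a CUGCAG-like loop presented on a stem. One such site, 150 nucleotides into a 500-nucleotide RNA, gives two pieces, and the urea gel separates them even if they remain paired in the tube. Binding in a zygote does not by itself mean that a segment will be cut.

Now we ask what the enzyme lane has that the no-enzyme lane lacks. Buffer, magnesium and the hour at 37°C are shared, so background hydrolysis cancels. A nuclease arriving with the protein would not cancel, and highly active IRE1α can itself cut less canonical sites. Could we then see everything being cut? To mislead us, that activity would have to rival cleavage at an accessible consensus hairpin, which is unlikely at moderate enzyme levels. It would also tend to give smears or multiple bands in both RNAs, so Lbr already serves as our specificity comparison. If that happens, we lower the enzyme dose and add 4µ8C, which should block IRE1α while sparing ordinary contaminating RNases.

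We also need to remember that the stain reports mass. Equal numbers of the two products will give intensities of roughly 70 to 30, so a fainter small band does not imply further degradation. With 800 ng of input, even 20% cleavage puts about 50 ng in that band, which a sensitive stain readily detects.

So we expect Mos without enzyme to show one band near 500 nucleotides. With enzyme, that band should weaken, probably without vanishing, and two discrete bands should appear near 350 and 150. Lbr should remain essentially one band near 500 in both lanes. Mutating the Mos loop's cleavage-site G should abolish the pair and confirm the site.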